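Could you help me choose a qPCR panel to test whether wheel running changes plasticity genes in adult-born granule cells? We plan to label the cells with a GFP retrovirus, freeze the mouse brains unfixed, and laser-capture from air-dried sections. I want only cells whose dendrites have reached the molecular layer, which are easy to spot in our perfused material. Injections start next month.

Change the reporter before choosing genes. Soluble GFP vanishes as unfixed sections thaw and air-dry, apparently leaking through damaged membranes. Label sparsely with ChR2-YFP or eNpHR3.0-YFP, multipass transmembrane fusions that still outline somata and dendrites after drying, ethanol and xylene. Rehearse on unfixed sections, and use the same construct in both groups, since these functional proteins could affect your panel.

If you drop the dendrite criterion, first pilot your existing virus. EGFP or tdTomato can mark somata when tissue is embedded fresh and sections stay frozen until rapid dehydration.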